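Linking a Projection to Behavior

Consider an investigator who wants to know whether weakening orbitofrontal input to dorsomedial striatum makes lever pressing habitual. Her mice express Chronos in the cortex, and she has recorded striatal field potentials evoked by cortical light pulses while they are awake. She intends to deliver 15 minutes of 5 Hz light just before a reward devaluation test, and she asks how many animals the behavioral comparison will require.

No sample size rescues a manipulation that leaves the pathway unchanged. Protocols from slices transfer to only some awake preparations. In this projection, expect almost nothing from 5 Hz or theta-burst, but marked depression from five minutes at 60 Hz. Because support is limited and varies between laboratories, verify this first. Record half an hour before and after each candidate, express amplitudes as percentages of baseline, and subtract the change in controls receiving only test pulses. Size the behavioral experiment around whichever protocol works, and measure locomotion, which slows after 60 Hz.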